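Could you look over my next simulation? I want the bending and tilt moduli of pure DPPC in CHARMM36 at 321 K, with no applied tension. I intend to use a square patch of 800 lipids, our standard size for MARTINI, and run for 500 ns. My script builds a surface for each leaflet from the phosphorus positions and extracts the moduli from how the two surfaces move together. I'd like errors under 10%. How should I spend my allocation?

Most people would keep the 800 lipids and extend the run until the errors looked acceptable. However, the box side fixes which wavevectors exist, and extra time adds none. Your fit can use only those below the decoupling wavevector qd, near which the leaflets stop undulating together. For your membrane, qd is roughly 1.1 nm⁻¹ in MARTINI but 0.8 nm⁻¹ in CHARMM36.

Here is how I would proceed.

1. List the available magnitudes. With N lipids of area a = 0.63 nm², the side is L = √(Na/2), or 15.9 nm. Taking q = (2π/L)√(i² + j²) for integers i and j gives 0.40, 0.56, 0.79 and 0.89 nm⁻¹ as the lowest nonzero values.

2. Use a CHARMM36 pilot trajectory to Fourier transform both leaflet surfaces and calculate C(q) = Re⟨h₊(q)h₋(q)*⟩.

3. Try fitting the bending modulus κ, tilt modulus κθ and qd together with L²q⁴C(q)/kT ≈ (1/κ + q²/κθ)[1 − (q/qd)⁴], keeping only q < 0.9qd.

4. Count the distinct magnitudes in that range. Four is the bare minimum for three parameters. MARTINI admits all four listed above, but the expected CHARMM36 cutoff of about 0.74 nm⁻¹ leaves you two, too few to determine the fit.

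5. If the pilot bears this out, try about 1,800 lipids first. A side near 24 nm gives four magnitudes well inside the range and a fifth near its edge.

6. Refit the larger run across time blocks and cutoffs, confirming that the moduli hold steady and the errors fall. Expect roughly 5–10% uncertainty from several hundred nanoseconds. The longest waves can relax much more slowly than in MARTINI, and further sampling may take you toward 5%.

Spend only a pilot's worth of time on the 800 lipids, and reserve most of the allocation for the larger patch.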